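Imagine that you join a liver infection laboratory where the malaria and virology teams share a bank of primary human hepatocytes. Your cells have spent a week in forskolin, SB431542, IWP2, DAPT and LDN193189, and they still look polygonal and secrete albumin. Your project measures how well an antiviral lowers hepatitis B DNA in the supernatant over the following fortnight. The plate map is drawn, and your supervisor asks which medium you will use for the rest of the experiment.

You should carry on with the same five compounds. When would I tell you otherwise? I would if you were measuring *Plasmodium falciparum* schizonts, which do poorly in this mixture even though the host cells stay differentiated and three ingredients help on their own. For that work, you pick additives one by one against parasite readouts. But your assay measures hepatitis B, and supporting that infection is an established use of this cocktail. You have no reason to rebuild it. Include your normal vehicle, reference drug and viability controls, and run the experiment.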